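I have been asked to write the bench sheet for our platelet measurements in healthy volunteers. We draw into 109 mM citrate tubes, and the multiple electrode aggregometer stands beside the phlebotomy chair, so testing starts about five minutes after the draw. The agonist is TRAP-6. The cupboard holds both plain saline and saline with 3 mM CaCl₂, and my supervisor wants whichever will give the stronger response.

My first thought is calcium, since citrate binds it. But that reasoning works for rested blood, and ours will be five minutes old. That early, the TRAP response with calcium is roughly 30% below its rested level, while the response with plain saline is already full. The loss seems large enough to put saline ahead.

So I will specify 154 mM NaCl (9.0 g/L) without calcium. We will mix 300 µL of warm diluent with 300 µL of blood, incubate for three minutes at 37 °C, add 20 µL of 1 mM TRAP-6, and record the area under the curve for six minutes. Every delay goes in the log. If testing ever moves to 30–120 minutes after the draw, I will switch to the calcium diluent and revalidate our cutoffs.

The evidence is thin and the mechanism is unknown, so I want a local check. I will split blood from several volunteers, run both diluents at five and 30 minutes, and calculate the mean paired difference and its confidence interval at each time.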